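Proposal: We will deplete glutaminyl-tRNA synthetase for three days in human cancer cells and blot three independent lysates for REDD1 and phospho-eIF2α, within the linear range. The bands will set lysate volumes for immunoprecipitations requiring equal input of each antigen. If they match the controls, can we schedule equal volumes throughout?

Review: These markers made me pause, because they are often used to infer production from a standing amount. That inference can fail wherever removal also changes. Indeed, after prolonged synthetase depletion, both can look normal despite a loss of about 70% of protein synthesis, for unknown reasons. A claim that some phenotype was independent of translation would require measuring synthesis for each target and, if it fell, testing inhibition of matching depth and duration.

However, the error needs someone to infer a rate, and this proposal infers none. Its bands serve only to establish how much antigen goes into a tube. That is just what a quantitative blot measures, however quickly the protein was made or destroyed. Neither metabolic labelling nor an inhibitor series is needed here. Run the blots as proposed, and use equal volumes wherever the signals per volume agree.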